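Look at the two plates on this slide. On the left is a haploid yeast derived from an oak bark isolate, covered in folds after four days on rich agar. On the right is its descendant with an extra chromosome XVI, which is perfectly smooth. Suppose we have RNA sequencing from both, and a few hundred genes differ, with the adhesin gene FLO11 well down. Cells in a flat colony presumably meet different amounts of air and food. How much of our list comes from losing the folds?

Most of you would delete FLO11, get a smooth colony, and look for overlap. You would probably find plenty. But deleting FLO11 does more than remove glue. It can change well over a hundred genes, and it lowers TEC1 and MGA1, which we normally draw upstream of it. Our disome is short of FLO11 too. So these strains share two things, their shape and their lack of Flo11, and overlap cannot tell you which one matters.

What you need is a colony that loses its folds and keeps FLO11 running. Such a colony may show only a handful of large changes.

First, delete the wall gene CIS3 in the euploid parent, and make flo11Δ separately, with two independent isolates of each. If cis3Δ keeps its folds, try other structural genes.

Second, grow and sequence them with the parent and disome, and take log2 fold changes against the parent. Leave chromosome XVI out of normalization. In the disome, subtract one from that chromosome's values to allow for doubled dosage.

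Third, make sure cis3Δ retains most of its FLO11 expression. The whole argument depends on that.

Fourth, among equally smooth mutants, take the quietest as your estimate of morphology. Why the quietest? Anything smoothness causes should appear in them all, and even that strain may have side effects.

Fifth, plot each deletion against the disome and compare the sizes of the biggest changes. Genome-wide correlations can look alike when those sizes differ greatly.

Finally, sort the genes. Similar changes everywhere are candidate shape effects. Changes shared only with flo11Δ fit a response to reduced Flo11, and some may help cause smoothness. Changes confined to the disome suggest other effects of the chromosome.

The evidence here is narrow, so validate cis3Δ in your own conditions. Both deletions can keep ragged edges, and grinding up whole colonies hides local responses. Signaling by Flo11 is still an inference, and restoring FLO11 in the disome would help test its role.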